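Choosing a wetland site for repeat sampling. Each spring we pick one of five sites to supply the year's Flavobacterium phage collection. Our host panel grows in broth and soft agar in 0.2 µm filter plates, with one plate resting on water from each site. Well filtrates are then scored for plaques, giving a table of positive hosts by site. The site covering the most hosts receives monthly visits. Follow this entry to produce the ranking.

1. Close every well tightly with adhesive PCR film before incubation. Lids alone allow liquid loss despite reservoir contact, which depresses broth titres and can blank agar wells, making good sites look poor.
2. Cut no vents, because phage entry needs no wicking and enrichment proceeds with restricted air.
3. Include a separate reservoir containing a known phage, since the benefit is not established for every host.
4. Check for lost volume, and repeat shrunken or loosely lidded negatives under film, because they cannot demonstrate absence.
5. Only then count positive hosts per site, so that handling does not decide the ranking.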